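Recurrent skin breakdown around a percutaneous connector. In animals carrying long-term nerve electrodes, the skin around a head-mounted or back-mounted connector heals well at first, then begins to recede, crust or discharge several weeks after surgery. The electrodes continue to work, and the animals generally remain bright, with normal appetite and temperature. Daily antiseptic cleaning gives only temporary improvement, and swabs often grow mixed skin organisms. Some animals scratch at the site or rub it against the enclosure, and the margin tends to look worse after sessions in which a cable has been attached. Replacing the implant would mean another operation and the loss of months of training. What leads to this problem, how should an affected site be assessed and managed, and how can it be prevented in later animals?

The usual cause is movement at the skin edge, with secondary infection. Skin seals poorly to a connector, so epithelium grows downward and forms a pocket that bacteria colonize. Cable traction and scratching keep reopening it, and biofilm explains why antiseptics help only briefly. Worsening after sessions points strongly to mechanical loading, and a firmly anchored implant can often be saved.

Assess and manage the site with the veterinarian in this order:

1. Establish the depth. Under sedation, clip, clean, photograph and measure the margin, checking for pockets, sharp edges, looseness and tenderness along the leads. Image if the mount moves or bone is exposed. Normal appetite and working electrodes don't exclude deep infection.

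2. Remove the load. Pause tethering for one to two weeks, continuing training unplugged. Then anchor the cable to a harness or support, with slack and a swivel, and steady the connector when plugging in. Clear improvement during the break supports a mechanical cause.

3. Simplify wound care. Soften crusts with saline, use 0.05% chlorhexidine away from the eyes and ears, and dry the site. Reduce cleaning to two or three times weekly as discharge settles, since scrubbing damages new epithelium. Provide analgesia, a protective cap or jacket, and fewer rubbing points.

4. Treat true infection. Pus, swelling or spreading redness warrants a deep culture and targeted antibiotics. Mixed surface growth alone doesn't.

5. Revise locally if there is no improvement in two to three weeks. Debride, smooth the edges and close without tension, using a flap if needed. Relocating only the connector may preserve the electrodes.

A loose mount, bone infection, infection tracking along the leads or uncontrolled pain usually means removal, and fever or lethargy needs same-day attention.

For later animals, use a smooth, low-profile titanium or PEEK pedestal with little exposed acrylic, fixed to bone or, on the back, a subcutaneous mesh skirt. Keep the exit away from the main incision, leave slack in the leads and use strain relief from the first session. Weekly photographs reveal recession while it is still easy to treat.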